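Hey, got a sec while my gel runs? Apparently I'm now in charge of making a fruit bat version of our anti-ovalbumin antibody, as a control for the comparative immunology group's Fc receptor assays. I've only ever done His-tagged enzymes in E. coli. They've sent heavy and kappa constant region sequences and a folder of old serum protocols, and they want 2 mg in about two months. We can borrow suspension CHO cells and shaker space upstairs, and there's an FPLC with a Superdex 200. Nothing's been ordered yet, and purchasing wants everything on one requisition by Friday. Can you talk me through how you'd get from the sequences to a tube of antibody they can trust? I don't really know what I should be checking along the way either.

I'd order synthetic genes, express transiently in CHO, then use affinity capture and SEC. Two months is realistic.

Join your anti-ovalbumin variable regions to the bat constant regions, with signal peptides, and order both chains codon-optimised in mammalian expression vectors. Have the group confirm the species, the subclass and that the heavy chain is the complete secreted form. Avoid tags, which could complicate receptor assays.

Friday's order also needs endotoxin-free maxipreps, the medium, feed and transfection reagent used upstairs, vented flasks, filters, concentrators, ovalbumin, ELISA detection reagents and an endotoxin test. Include small packs of both protein A and protein G. The serum protocols may favour G, but serum mixes subclasses and yours could differ. Black flying fox IgG1 binds both, so for that I'd start with A, which elutes more gently. For other bats or subclasses, binding is less certain. Align the Fc with human IgG1, as conserved contact residues at the CH2-CH3 junction suggest which resin should work.

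Allow three weeks for DNA, then transfect 25 mL with equal amounts of each plasmid, alongside the original antibody as a control. Harvest after about a week and test both resins, following the heavy chain in supernatant, flow-through and eluate on a gel. If neither binds, use immobilised ovalbumin.

Scale to make about 5 mg, probably 100 to 250 mL. Elute at pH 3 for protein A or 2.7 for G, neutralise immediately, and run the Superdex in PBS.

Look for 50 and 25 kDa bands reduced, about 150 kDa unreduced, ovalbumin binding, low endotoxin and over 95% monomer. Anti-bat secondaries vary, so check that yours recognises your antibody. Recheck a thawed aliquot by SEC, since aggregates exaggerate Fc receptor binding.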